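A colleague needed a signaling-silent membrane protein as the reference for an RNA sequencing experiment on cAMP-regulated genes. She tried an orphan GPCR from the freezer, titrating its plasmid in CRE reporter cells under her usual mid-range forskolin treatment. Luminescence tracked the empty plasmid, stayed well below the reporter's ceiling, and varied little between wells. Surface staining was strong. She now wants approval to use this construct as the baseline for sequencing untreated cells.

Approval should wait, because she has shown silence only under a treatment the sequenced cells will not receive. A receptor driving both Gs and Gi can look neutral in moderate forskolin yet stimulate without it. Such a reference would induce cAMP target genes and distort every comparison against it. Neither staining nor spare reporter range excludes this.

She should calibrate forskolin in the line to be sequenced, then titrate the plasmid with none, a submaximal dose and a high dose, trying 0, 5 and 50 µM first. Each reading is divided by that of identically treated vector cells with equal total DNA. Ratios that switch from above one to below one suggest opposing activities.

Next she should disable each side, checking the interventions with known Gs and Gi receptors. A rise above vector with pertussis toxin at submaximal forskolin exposes Gs. Suppression in Gαs/olf knockout cells exposes Gi, provided they retain a usable forskolin response.

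Any reproducible activity disqualifies the construct. If all conditions are flat, it has no detectable constitutive Gs or Gi activity, although untested Gq or G12/13 signaling could still alter transcription.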